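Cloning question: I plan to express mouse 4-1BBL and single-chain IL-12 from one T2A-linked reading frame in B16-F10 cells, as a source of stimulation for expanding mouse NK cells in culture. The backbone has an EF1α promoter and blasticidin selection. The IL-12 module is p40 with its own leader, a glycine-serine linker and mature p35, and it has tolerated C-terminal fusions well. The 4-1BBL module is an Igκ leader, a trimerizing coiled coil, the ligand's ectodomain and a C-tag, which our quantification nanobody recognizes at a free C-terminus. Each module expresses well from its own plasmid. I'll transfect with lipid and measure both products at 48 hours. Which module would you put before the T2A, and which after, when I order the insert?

The two modules both carry leaders and express well separately, so the order depends mainly on what T2A leaves behind. Ribosomal skipping leaves most of the peptide on the C-terminus of the upstream protein and a single proline at the start of the downstream one.

The nanobody reports an exposed C-tag terminus, which is only a proxy for the amount of 4-1BBL. With the ligand upstream, the T2A remnant would cover that terminus, and well-secreted protein could read as absent. A furin site would not reliably restore the exact end. With the ligand downstream, the tag can finish the protein as it does now.

That leaves IL-12 carrying the remnant on p35, where it has already tolerated fusions. The proline would sit ahead of the Igκ leader, which should still function and take that residue away when cleaved. Downstream expression may be somewhat lower, but good expression from the separate plasmid makes this a modest concern. Both products are meant to be secreted, so unintended entry into the secretory pathway is no issue. Nothing about EF1α, blasticidin or lipid transfection favors either order.

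One other species could give the same signal at 48 hours. Failed skipping would produce a fusion containing both IL-12 and a free C-tag, which would register in an IL-12 immunoassay and with the nanobody as though two separate products were present. T2A usually skips efficiently, so I expect this to be a minor fraction, and its size would give it away.

I would order IL-12 first, without its stop codon, followed by T2A and then the complete 4-1BBL module, keeping its Igκ leader and placing the stop immediately after the C-tag. My one check would be a reducing C-tag blot of the first supernatant, to confirm that most of the ligand runs at its own size. I am very confident in this order.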